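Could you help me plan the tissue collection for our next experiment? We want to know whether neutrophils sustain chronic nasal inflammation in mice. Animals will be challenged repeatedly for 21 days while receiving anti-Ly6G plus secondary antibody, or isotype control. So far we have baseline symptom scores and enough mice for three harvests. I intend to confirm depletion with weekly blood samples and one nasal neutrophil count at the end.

That final count could make you dismiss a treatment that nearly eliminated one population. Nasal Siglec-F+ neutrophils may stay suppressed while Siglec-F− neutrophils fall erratically. Blood cannot settle this, because the positive cells sit almost entirely outside vessels. The pattern has thin, mixed support, so test for it as follows.

1. Collect noses from both challenged groups on days 7, 14 and 21, adding naive mice for a baseline. Inject fluorescent anti-CD45 intravenously shortly before euthanasia.
2. Stain surface markers, then fix, permeabilise and stain Ly6G, whose surface epitope will be masked. Leave Siglec-F and CD11c out of the dump channel.
3. Select live, single, extravascular CD11b+ Ly6G+ leukocytes and divide them by Siglec-F against a fluorescence-minus-one control.
4. Most importantly, report each subset's count, percentage and depletion at every harvest, alongside totals. Percent depletion is 100 × (1 − treated mean count / time-matched control mean count), and it needs a confidence interval.

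Improved symptoms would implicate whichever subset fell, without proving it acted alone. Unchanged symptoms would leave any surviving subset under suspicion.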